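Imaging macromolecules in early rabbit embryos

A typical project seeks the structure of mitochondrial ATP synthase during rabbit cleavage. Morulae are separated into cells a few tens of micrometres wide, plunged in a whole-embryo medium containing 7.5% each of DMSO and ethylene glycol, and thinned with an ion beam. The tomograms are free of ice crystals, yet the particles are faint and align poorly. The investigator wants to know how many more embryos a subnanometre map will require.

Before collecting more, match the cryoprotectant to the cell. Small specimens cool faster and need less. Any surplus narrows the contrast between protein and solvent, making alignment harder, and an ice check cannot detect it because sufficient and excessive doses both give glass.

Mouse 6/8-cell blastomeres, about 35 µm wide, provide a reference. They vitrify reliably in 2.33% of each agent, roughly a third of the intact-embryo dose, but incompletely in 1.75%. The rabbit threshold must be measured, and larger cells may need more.

1. Remove the embryo's coats. Ten seconds or so in acidic Tyrode's, followed by five medium washes, suits mice, but the rabbit's zona and mucin coat require an adapted treatment.
2. Digest for at most 2 minutes at 37°C in PBS containing 0.5% trypsin and 1 mM EDTA. Rinse five times in PBS containing 4% BSA and 0.5 mM EDTA, and pipette the cells apart.
3. Equilibrate for 3 minutes in 1.75% of each agent, then for 3 minutes in a test dose, such as 1.75%, 2.33% or 3.5%.
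4. Deposit well-separated cells in 2–3 µL on glow-discharged 200-mesh gold R2/2 grids. Blot for about 6 seconds at 25°C and 95% humidity, and plunge into ethane, ideally within ten minutes of beginning dissociation.
5. **Adopt the lowest dose that consistently gives vitreous lamellae.** If all pass, go lower. Judge contrast at equal thickness and defocus.
6. Plot 1/d² against ln N, for resolution d and particle count N. The slope is 2/B, with smaller B indicating better data. Extrapolate to the target and divide the required particles by the yield per embryo.
7. Confirm that reaggregated cells form blastocysts and that the average agrees with an intact-cell map.

How much resolution the lower dose alone provides is unknown. Measuring it requires the same microscope, detector and milling for each condition.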